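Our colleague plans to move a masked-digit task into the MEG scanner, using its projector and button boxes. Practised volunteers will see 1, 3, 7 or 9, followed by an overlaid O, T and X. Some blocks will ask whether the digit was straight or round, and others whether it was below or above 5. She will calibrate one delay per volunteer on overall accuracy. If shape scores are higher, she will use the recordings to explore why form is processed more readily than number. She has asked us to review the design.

The behavioural comparison needs more support before it can guide the MEG analysis. In experienced observers, this mask hides 1 and 7 better than 3 and 9. Shape puts the hard digits under one response, magnitude divides them, and shape typically wins, clearly so only around 30 to 50 ms. Expect that in the scanner too. Calibrating on overall accuracy conceals the imbalance, and bias-free sensitivity measures do not remove the advantage.

Volunteers probably answer "straight" when they see nothing, which would help only with shape. That account is only partly tested, and shape may also need less information.

We recommend a behavioural session on the scanner's own display.

1. Run both judgements and a present/absent task on the same digits, leaving half the detection trials blank.
2. Use about seven target-to-mask onset intervals from chance to ceiling, roughly 8 to 100 ms. Allow about 100 trials per task per interval, or three hours per volunteer.
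3. Fit each volunteer's hit and false-alarm rates. Let a digit be seen with probability s = 1−exp(−(interval/α)^β). Each digit has one α, shared across tasks, blanks have their own α for seeing absence, and one β serves throughout.
4. In that fit, predict accuracy as s+(1−s)g. Here g is the chance of guessing the item's correct response, set by one guessing rate per task.
5. Replace the digit α values with one per task, retain the other parameters, refit and compare AICc.

Adjusting contrast to equalise detection is an unproven substitute, and it could give volunteers a new category cue.

If the digit model scores over 10 lower, she should report that the gap need not reflect different processing, although an additional task effect remains possible. Otherwise, she should report the gap as unexplained. We support booking the recordings once this session is in the plan.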